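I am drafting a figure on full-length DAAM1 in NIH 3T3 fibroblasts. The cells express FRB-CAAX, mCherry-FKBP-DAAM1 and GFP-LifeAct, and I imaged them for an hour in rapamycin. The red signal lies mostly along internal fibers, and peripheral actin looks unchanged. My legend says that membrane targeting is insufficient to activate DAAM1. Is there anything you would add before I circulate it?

That legend risks calling DAAM1 inactive when it has hardly reached the membrane. Actin probably retains it. If free FKBP relocates in these cells, release DAAM1 by giving 500 nM latrunculin A alongside 1 µM rapamycin. When actin foci appear and DAAM1 lines the edge, around 15–20 minutes later, rinse three times quickly with warm medium containing 1 µM rapamycin. Film straight away, because filaments return within minutes. This timing is only lightly tested, so follow those visual cues. Judge activity by comparing edge regrowth with cells pulsed and rinsed without rapamycin.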